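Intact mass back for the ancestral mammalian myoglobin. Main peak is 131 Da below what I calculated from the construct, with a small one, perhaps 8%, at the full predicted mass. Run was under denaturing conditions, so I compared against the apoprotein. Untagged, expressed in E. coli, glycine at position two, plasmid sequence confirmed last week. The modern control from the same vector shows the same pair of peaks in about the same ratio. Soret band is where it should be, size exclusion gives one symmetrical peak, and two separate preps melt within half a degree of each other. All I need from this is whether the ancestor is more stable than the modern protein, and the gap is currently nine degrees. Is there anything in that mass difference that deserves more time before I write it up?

No, you can write it up. A loss of 131 Da matches removal of the initiator methionine, which E. coli methionine aminopeptidase does readily when glycine follows. The small peak is protein that kept its methionine, as commonly happens with overexpression.

Both proteins carry about the same mixture, so the comparison is fair, and an 8% minor species would not explain a nine-degree gap when your preps agree within half a degree.

Report the observed masses alongside those calculated without the methionine, and add a sentence such as "Intact masses were consistent with removal of the initiator methionine from approximately 90% of each protein."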